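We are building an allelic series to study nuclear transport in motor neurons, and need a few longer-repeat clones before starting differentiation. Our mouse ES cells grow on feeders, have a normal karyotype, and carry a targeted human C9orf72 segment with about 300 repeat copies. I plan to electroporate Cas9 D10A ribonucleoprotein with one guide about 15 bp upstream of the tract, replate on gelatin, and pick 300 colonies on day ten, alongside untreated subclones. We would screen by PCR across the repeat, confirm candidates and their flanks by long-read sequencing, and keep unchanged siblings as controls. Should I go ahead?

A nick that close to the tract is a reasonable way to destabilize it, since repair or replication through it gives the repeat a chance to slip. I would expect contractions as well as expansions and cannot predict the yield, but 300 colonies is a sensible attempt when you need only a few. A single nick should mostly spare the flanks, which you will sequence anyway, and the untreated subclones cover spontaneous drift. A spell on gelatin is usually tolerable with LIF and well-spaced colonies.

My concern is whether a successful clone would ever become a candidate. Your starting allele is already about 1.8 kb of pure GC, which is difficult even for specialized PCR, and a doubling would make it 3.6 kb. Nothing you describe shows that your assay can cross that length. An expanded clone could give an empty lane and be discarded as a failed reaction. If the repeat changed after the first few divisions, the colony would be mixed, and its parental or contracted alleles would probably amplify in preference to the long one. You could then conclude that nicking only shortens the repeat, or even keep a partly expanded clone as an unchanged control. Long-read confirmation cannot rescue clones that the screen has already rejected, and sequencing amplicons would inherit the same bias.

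How much would those losses matter for what you actually need? You want a few longer clones, so the screen does not have to recover every expansion or measure their frequency accurately. If it amplifies the parental tract well, moderately longer alleles have a good chance of appearing too. Amplification bias would mainly cost you the largest gains, and a colony is only lost if you discard it. Your candidates will also be sequenced before use, so a misleading band will not by itself put a clone into the series.

Go ahead with the nickase, the 300 colonies and the PCR screen as planned. Confirm beforehand that parental DNA gives a clean product, and keep healthy colonies with blank or smeared lanes as unscored reserves until the long reads are back. Editing yields can differ between laboratories, so read your own from the first plates, alongside the untreated subclones, and take the confirmed longer clones and their unchanged siblings into differentiation.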